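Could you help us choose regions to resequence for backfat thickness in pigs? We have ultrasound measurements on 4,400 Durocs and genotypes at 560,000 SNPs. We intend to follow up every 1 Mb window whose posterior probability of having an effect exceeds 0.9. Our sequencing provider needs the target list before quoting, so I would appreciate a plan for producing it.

Your list depends on P, the overall proportion of windows with effects, because it sets each window's prior odds. With so many more SNPs than pigs, estimating P under a common effect variance can push it towards one and fill your order with empty regions. Window-specific variances leave it near wherever you started. Settle P first.

1. Thin evenly to about 50,000 SNPs, keeping the window boundaries.
2. Fit a common-variance window mixture with a uniform prior on P. Within included windows of m SNPs, use a SNP inclusion probability of min(1, 10/m).
3. Start chains at 0.04 and 0.4, and distrust results that track those values or approach one. This approach is untested for rare variants, major genes and real traits, so check it on traits simulated from your genotypes. If recovery fails, thin further or use a range of assumed values.
4. Fix P at the pilot mean and fit every SNP, using min(1, 2/m). Reset the variance prior mean to Va/(2HPW), for additive variance Va, mean heterozygosity H and W windows. Window-specific variances are now acceptable.
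5. Rerun at the pilot's credible limits, and prioritise windows exceeding 0.9 throughout.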